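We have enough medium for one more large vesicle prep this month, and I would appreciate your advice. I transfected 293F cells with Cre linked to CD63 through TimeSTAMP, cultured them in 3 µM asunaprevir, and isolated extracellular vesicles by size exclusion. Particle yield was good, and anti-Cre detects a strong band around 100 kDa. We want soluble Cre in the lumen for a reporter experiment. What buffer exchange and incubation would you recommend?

Washing out the inhibitor and warming the vesicles is the natural plan, but it yields almost no free Cre, even over several days. Your 100 kDa band is anchored fusion, and you should expect it to stay that way. Retained drug is a possible, unproven explanation.

Spend the remaining medium on a culture that never receives asunaprevir. The linker seems to cut slowly enough that CD63 carries some Cre into vesicles before letting go. Collect about 48 hours after transfection, purify, and use or freeze the material straight away.

Your existing batch can serve as the uncleaved reference. Load matching particle counts and judge the new prep by its free Cre band at roughly 38 kDa. This check matters because the advice rests on limited blot evidence with one anchor and cargo.

If there is time to reclone first, a Synechocystis DnaB mini-intein with C1A and S155D should provide more free Cre. Test the reporter response separately, since delivery is established only for the intein design and requires chloroquine.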